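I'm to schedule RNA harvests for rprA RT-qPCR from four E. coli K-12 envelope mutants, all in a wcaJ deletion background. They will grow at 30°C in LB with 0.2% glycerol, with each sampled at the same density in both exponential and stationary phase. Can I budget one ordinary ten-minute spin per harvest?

Unequal growth rates are the obvious worry, but sampling at matched density and phase covers that.

I'm more interested in the fact that cells must sediment to be counted. An added step can hide positives, as when kidney cells die without a rise in their injury marker, possibly because its release is hindered. Among colanic acid producers, a barely mucoid strain can be highly activated, probably keeping its polymer anchored, and its cells can stay suspended and go down the sink.

That requires colanic acid, though. WcaJ starts its synthesis, and all my strains lack it. However active Rcs becomes, there is no such capsule to anchor. I'll book one ordinary spin per harvest, decant as usual, and normalise rprA to 16S rRNA and the parent.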